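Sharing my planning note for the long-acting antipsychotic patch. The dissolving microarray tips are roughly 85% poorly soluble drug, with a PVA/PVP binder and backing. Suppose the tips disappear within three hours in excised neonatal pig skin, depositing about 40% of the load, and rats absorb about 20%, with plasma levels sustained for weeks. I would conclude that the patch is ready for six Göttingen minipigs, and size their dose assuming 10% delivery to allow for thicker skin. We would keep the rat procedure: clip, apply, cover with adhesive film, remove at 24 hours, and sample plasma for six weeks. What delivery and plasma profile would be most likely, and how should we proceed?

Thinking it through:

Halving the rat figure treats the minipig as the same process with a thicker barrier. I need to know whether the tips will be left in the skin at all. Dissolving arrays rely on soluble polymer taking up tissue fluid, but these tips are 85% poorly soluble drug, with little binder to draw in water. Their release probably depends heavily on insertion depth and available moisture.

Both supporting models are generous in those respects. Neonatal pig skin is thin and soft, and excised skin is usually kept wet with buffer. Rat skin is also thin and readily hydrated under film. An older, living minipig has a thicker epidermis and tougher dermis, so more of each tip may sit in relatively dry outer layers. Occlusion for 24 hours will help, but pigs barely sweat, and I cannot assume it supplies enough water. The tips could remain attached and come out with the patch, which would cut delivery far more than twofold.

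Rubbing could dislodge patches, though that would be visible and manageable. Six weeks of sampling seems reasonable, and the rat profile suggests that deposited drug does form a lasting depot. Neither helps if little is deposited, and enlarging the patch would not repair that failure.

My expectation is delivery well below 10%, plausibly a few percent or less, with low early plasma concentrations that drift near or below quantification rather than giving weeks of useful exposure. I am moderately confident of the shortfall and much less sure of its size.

What would repair it, then? A stronger applicator is tempting, but even a well inserted tip leaves with the backing if it has not yet softened and separated. More binder would cost drug load. If water is arriving slowly, the simplest thing to give it is time, and the 24 hours was merely inherited from the rats. Wear time has to be established in living minipigs, since more tests in wet excised skin would only reassure me again.

For the scale I have to lean on experimental findings on such patches. These tips can need days in minipig skin. One day can deliver under 1%, with plasma drug vanishing after removal, while two days can deliver many times more, though variably. That evidence is thin, so 48 hours is only a starting point.

Before committing six animals, I would pilot the final patch and film at 24, 48 and 72 hours. I would inspect and assay the removed patches, and sample plasma just before removal, shortly afterwards, daily for a week and then weekly. Drug missing from a patch gives only an upper bound on delivery, so absorption should be calculated against intravenous data.

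I would adopt the shortest tolerated wear at which the tips are gone, residual drug levels off and exposure persists, and only then size the dose.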